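A "kinase-dead" mutant is meant to reveal which of an enzyme's functions need catalysis. Yet the K78I mutant of LKB1 can restore gene expression in cells lacking LKB1, probably because it retains enough activity. A small alteration makes a poor zero when the response needs very little.

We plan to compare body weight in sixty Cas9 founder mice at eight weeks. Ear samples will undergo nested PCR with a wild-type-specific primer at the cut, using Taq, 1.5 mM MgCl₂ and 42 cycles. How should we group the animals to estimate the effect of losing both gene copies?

Grouping by band would likewise trust a tiny change to abolish a sensitive response, although a remnant can drive it.

| Part | Kinase test | PCR screen |
|---|---|---|
| Change | One amino acid | Small indel |
| Remnant | Weak catalysis | Mismatched priming |
| Magnifier | Responsive genes | 42 cycles |
| False reading | Catalysis unnecessary | Wild type present |

Knockouts could join the comparison group and shrink the apparent effect.

Small indels can amplify at 1.5 mM MgCl₂, and hotter annealing solves this in some labs but not others. Before grouping, test an annealing gradient and 0.75–1.5 mM MgCl₂ on wild type and known one-base mutants. Look for a narrow window near 0.8–1.0 mM where only wild type amplifies in three repeats. Screen under the selective conditions, and sequence candidates before classing them as knockouts.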